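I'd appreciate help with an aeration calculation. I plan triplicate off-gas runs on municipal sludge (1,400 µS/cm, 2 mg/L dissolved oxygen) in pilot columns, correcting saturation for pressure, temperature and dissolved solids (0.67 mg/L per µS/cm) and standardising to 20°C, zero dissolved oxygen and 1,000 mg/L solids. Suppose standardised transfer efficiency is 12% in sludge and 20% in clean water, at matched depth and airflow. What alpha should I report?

Alpha compares transfer in sludge with transfer in clean water under the same conditions, so I start from 12 divided by 20 and ask what else differs between the two measurements. Depth and airflow are matched, and temperature and oxygen deficit have been standardised.

The conductivity factor gives me pause, because 0.67 is an assumption and the true value could lie between about 0.55 and 0.9. I can't count on that error cancelling, since the sludge and clean water have different ionic compositions. At 1,400 µS/cm, the assumed dissolved solids are 938 mg/L, against a possible range of 770 to 1,260, so the worst error is about 320 mg/L. Oxygen saturation falls by only roughly 0.6% per 1,000 mg/L, which makes that a 0.2% error. Working at 2 mg/L dissolved oxygen enlarges it only slightly, because the driving force remains large.

Salt also enters through standardisation to 1,000 mg/L, which allows for its effect on bubble coalescence and the transfer coefficient. That adjustment is roughly 1% per 100 mg/L, so the extremes would shift alpha by about 2 to 3%, or at most about 0.02. Moving alpha by even 0.05 would take an error of roughly 800 mg/L, which is implausible at this conductivity.

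I also wonder about the diffusers, since comparing fouled ones in sludge with new ones in clean water would give alpha multiplied by a fouling factor. With the same diffusers in short pilot runs, that should be small, and nothing here suggests prolonged service. The effects of surfactants and suspended solids belong in alpha, so I would not correct for those.

I would report alpha = 12/20 = 0.60 for this sludge at the tested depth and airflow, stating the standardisation conditions and the 0.67 factor. Both efficiencies are already standardised, so no further salt or beta correction is needed.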